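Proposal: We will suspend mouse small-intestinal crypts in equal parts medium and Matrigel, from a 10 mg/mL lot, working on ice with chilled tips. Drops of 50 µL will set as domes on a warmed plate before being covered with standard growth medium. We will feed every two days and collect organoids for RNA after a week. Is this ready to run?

Review: The common worry is gelling in the pipette, which the ice and chilled tips take care of.

I also considered the high matrix fraction, chosen without a leaner comparison, since more of a structural ingredient sometimes gives a worse product. Dense fetal cells placed in a cortical cavity can fill it less reliably at one part Matrigel to two of medium than at one to four. Laboratories disagree about that, and grafters should test it for themselves.

But matrix is only surplus when less would do the job, as it may where walls and packed cells lend support. Your domes stand unsupported on plastic through repeated feeding. This is what the conventional minimum of 3–4 mg/mL is meant for, and your 5 mg/mL is established practice for intestinal organoids. Run it as written.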